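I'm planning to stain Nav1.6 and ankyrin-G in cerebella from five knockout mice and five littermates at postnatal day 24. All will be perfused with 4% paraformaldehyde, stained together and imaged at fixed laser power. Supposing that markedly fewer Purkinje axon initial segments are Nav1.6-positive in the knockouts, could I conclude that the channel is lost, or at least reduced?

Your evidence would be one antibody's access to a chemically altered protein. Whenever alteration obstructs a binding site, the protein seems scarce, especially in the group with more obstruction. The lipid carrier ApoE can appear poorly secreted simply because it bears sugars that weaken an antibody's binding, possibly by covering the site.

Here the alteration is paraformaldehyde crosslinking, which probably masks Nav1.6, and a weak antibody would compound it. The missed segments needn't be evenly divided between genotypes, even in one staining batch, so normal knockouts could look depleted.

You could therefore claim neither. A deficit like this can give way to nearly universal staining in both genotypes with glyoxal and a better antibody. Repeat with mice perfused with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfixing overnight, and optimise the antibody on controls. Ankyrin-G is confusingly abundant in the granule layer, so score the segments enclosed by Kv1.2-positive pinceaux, after confirming that both groups have them.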